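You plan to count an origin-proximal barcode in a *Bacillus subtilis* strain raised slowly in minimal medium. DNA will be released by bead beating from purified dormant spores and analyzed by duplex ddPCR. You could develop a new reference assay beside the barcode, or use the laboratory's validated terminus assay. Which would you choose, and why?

Incomplete lysis is the obvious worry, but both targets come from the same opened spores, so yield cancels. The subtler issue is comparing an early-copied locus with a late one. Dismissing that with rates from another organism risks assuming away a real difference. In a bacterium doubling every 44 hours, a single origin-proximal copy can read 1.3–1.7 against the terminus, probably because replication is also slow.

Such an excess requires partly replicated chromosomes. Dormant *B. subtilis* spores contain completed ones, so origin and terminus are equally represented, whatever the earlier growth rate.

I would use the validated terminus assay, since a new reference would remove no bias. I would report the ratio of Poisson-corrected barcode and reference concentrations directly, expecting about 1 for one insertion and 2 for two.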